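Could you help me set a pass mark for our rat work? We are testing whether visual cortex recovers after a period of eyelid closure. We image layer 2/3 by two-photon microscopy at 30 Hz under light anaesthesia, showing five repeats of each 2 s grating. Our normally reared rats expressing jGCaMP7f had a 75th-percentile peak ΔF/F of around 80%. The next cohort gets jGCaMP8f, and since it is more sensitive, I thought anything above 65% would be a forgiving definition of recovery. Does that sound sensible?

Grating responses imaged at 30 Hz are much smaller with jGCaMP8f than with jGCaMP7f, despite its larger single-spike signal. In mouse V1, expect about 0.4 times the peak, compared with 0.85 for jGCaMP8m and 1.9 for jGCaMP8s. Brief peaks slip between frames, and fast decay probably limits accumulation across spikes. Your 65% mark could therefore fail fully recovered rats.

Pencil in 80% × 0.4, or roughly 30%, as the healthy centre. That factor rests on limited mouse data, so measure your own in normally reared rats expressing each indicator, with identical gratings, frame rate, trial count and analysis.

Select responsive cells by one-way ANOVA at P < 0.01 for a stimulus-evoked increase, and drop any old ΔF/F floor. Then score each healthy jGCaMP8f rat separately, and define recovery from the spread of those scores.

To see how much sampling costs you, record a narrow field at about 120 Hz and compare its peaks before and after keeping every fourth frame. Treat blank periods identically, since noise also raises maxima. Faster scanning may not restore your old amplitudes.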